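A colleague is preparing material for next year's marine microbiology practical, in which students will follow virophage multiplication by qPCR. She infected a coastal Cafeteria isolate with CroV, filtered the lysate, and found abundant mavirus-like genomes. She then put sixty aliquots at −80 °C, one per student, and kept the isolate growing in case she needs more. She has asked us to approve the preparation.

The class could receive tubes full of countable genomes that never multiply. Free mavirus-like particles reportedly lose infectivity on freezing. Supporting measurements are lacking, so she should test a thawed tube on host cells with CroV. Her backup is also unreliable, because the isolate may release a different virophage mixture at each induction.

She should bank cells carrying the integrated virophage instead.

1. Pass fresh lysate through 0.22 µm filters twice to remove CroV.
2. Add several doses to a Cafeteria strain lacking inducible virophages. Passage for a week without CroV.
3. Assay washed cells by polymerase B qPCR, and select a culture with 0.1–0.3 copies per host genome.
4. Seed several plates at 0.3 cells per well. Cryopreserve positive clones and the unmodified strain.

Before term, she should expand a thawed clone and add CroV at a multiplicity of 0.01–0.1. The twice-filtered harvest will probably need one amplification in unmodified cells, with virophage at multiplicity 0.01 or less and CroV at 0.1. Students should use the refrigerated product within two weeks. We can approve once one vial has passed this whole procedure.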